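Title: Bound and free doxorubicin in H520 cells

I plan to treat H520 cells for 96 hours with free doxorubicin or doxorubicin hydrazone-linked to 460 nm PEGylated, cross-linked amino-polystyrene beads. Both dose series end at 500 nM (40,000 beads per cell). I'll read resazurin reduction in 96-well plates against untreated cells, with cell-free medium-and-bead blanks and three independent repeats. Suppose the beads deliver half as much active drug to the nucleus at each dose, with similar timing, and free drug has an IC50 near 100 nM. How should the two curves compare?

Resazurin dose-response assays were developed for dissolved compounds, and assume that the treatment neither obscures the signal nor physically burdens the cells. Beads could violate either assumption. At 40,000 per cell, they amount to roughly 2 ng of polystyrene per cell, or 100 µg/mL assuming 5,000 cells in 100 µL, and many will settle over 96 hours.

Carrier toxicity is therefore worth considering, particularly with an amino surface. However, PEGylation and conjugation mask much of that charge, and cross-linked polystyrene is generally well tolerated. The expected midpoint needs only 16,000 beads per cell, roughly 40 µg/mL. Erasing a twofold shift would require substantial growth inhibition by the carrier at still lower doses, which is unlikely.

Scattering could also alter resorufin fluorescence in a way that subtracting blanks would not remove. It should be modest near the midpoint and greatest where little viable signal remains. Matched drug-free beads on cells would check both effects.

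The bead curve should have a similar shape but lie about twofold to the right, with an IC50 near 200 nM doxorubicin equivalents. At 500 nM, beads should resemble 250 nM free drug, so their curve may stop short of its lower plateau.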